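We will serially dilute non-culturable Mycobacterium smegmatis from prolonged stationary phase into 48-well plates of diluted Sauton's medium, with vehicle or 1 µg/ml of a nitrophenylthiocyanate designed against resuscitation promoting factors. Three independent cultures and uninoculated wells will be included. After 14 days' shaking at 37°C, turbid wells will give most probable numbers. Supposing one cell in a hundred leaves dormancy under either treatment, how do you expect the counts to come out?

A turbid well requires a cell both to wake and to multiply, so the main question is whether the compound could hide successful resuscitation by slowing later growth. Going from one cell to visible turbidity takes roughly 25 doublings. At a rough four to six hours each in diluted Sauton's, that is four to six days, leaving over a week for lag. Even after several days of lag, the compound would have to roughly halve the growth rate to lose many wells. A thiocyanate could have off-target effects, but that much inhibition seems unlikely at 1 µg/ml, only a few micromolar, particularly as Rpfs are largely dispensable for active growth. A parallel dilution series of growing cells with and without compound would check this.

Clumping could also lower the counts, because an aggregate containing several waking cells scores as one unit. However, with only 1% waking, clumps would need to contain many tens of cells to matter much, and both arms come from the same suspension, so their ratio should be preserved.

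I therefore expect similar most probable numbers with vehicle and compound, each around 1% of the total cells inoculated. For example, 10⁸ cells/ml would give about 10⁶/ml in both. With three to five wells per tenfold dilution, individual estimates may differ severalfold by chance, but there should be no consistent treatment difference across your three cultures, and the uninoculated wells should stay clear.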